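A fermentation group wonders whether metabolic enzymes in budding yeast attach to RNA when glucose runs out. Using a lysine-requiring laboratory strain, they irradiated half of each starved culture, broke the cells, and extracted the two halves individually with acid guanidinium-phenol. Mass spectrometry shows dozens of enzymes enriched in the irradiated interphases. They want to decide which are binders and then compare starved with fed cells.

Start with an enzyme that never touches RNA. If each half contains an amount P, and a fraction r is carried into the interphase, its signal is rP. Crosslinked complexes from other proteins raise r in the irradiated tube. The enzyme's apparent enrichment is then r(UV)/r(control), which exceeds one however often the experiment is repeated.

The remedy is to give both halves the same r. Grow them with heavy or light lysine, irradiate one, and pool equal amounts before breaking and extracting the cells.

The unirradiated intensity, nCL, now estimates the free contribution to the irradiated intensity, CL. The tube thus holds CL − nCL of bound enzyme and 2 × nCL of free enzyme, so:

Bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL).

Bound fraction = (CL − nCL)/(CL + nCL).

Both describe recovered material and do not give cellular occupancy.

Lowering r improves S/N, so replace methanol precipitation with a selective one. Emulsify the guanidinium-phenol suspension with chloroform, add lithium chloride in isopropanol, and perform at least five cycles of gentle inversion and one-minute rest. Vortex, pellet, wash with 95% methanol, remove DNA, and repeat. Tune for high RNA recovery and little RNase-insensitive protein. Summed bound intensity over total intensity gives purity, for which roughly 90% is attainable.

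Rare nonspecific crosslinks probably survive this cleanup, so rank enzymes by abundance as well as S/N, against established binders. Doubt trace proteins and ratios below 1. Comparing starved with fed cells requires S/N above 3.

One prediction remains to be met before claiming binding: removing RNA should return retarded enzyme to its normal gel position. Immunoblot equal aliquots, untouched by protease, with and without RNase. That band shows free enzyme without treatment and total enzyme with it, so S/N = (treated − untreated)/untreated. No increase leaves binding unproven and calls for an independent in-cell assay.

Support comes mainly from human cells. Check performance in yeast with a known binder, a nonbinder, unirradiated material, and an RNA stain to verify digestion.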